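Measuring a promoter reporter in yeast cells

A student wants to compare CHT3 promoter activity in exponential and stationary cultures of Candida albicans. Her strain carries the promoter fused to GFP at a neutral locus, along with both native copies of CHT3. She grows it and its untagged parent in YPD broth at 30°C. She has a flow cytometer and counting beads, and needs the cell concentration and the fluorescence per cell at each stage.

Cytometer events can stand in for cells provided that daughters separate from their mothers. This assumption fails for homozygous cht3 deletion mutants in YPD broth, whose chains lower the count and raise the signal per event. Such mutants and their parents are better prepared on Winge agar at 30°C, for 24 hours and then 14 hours after restreaking, and collected directly into PBS.

The student's strain, however, retains both CHT3 alleles. Its reporter uses an extra copy of the promoter and leaves the chitinase in place, so normal separation is expected. Ordinary broth culture is appropriate, and it supplies the defined growth phases that her question requires.

1. Dilute overnight cultures of both strains into fresh YPD to an OD600 of about 0.1, using three independent cultures of each.
2. Shake at 30°C. Sample during exponential growth, and again after the density has stopped rising.
3. Wash the samples and resuspend them in PBS at roughly a million cells per millilitre.
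4. Vortex, and make the customary inspection of a wet mount. Single cells and budding pairs should predominate.
5. Add a known quantity of beads and acquire all samples with the same settings.
6. Calculate concentration as yeast events divided by bead events, multiplied by the bead concentration in the tube and by the dilution factor. By this convention, a budding pair counts once.
7. For fluorescence, select singlets by area versus width in forward scatter and then side scatter. Subtract the median of the untagged parent from that of the reporter at the matching stage.

Report the corrected signal together with the medium and growth phase. Bear in mind that GFP is stable, so its fluorescence can persist for some time after promoter activity has fallen.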